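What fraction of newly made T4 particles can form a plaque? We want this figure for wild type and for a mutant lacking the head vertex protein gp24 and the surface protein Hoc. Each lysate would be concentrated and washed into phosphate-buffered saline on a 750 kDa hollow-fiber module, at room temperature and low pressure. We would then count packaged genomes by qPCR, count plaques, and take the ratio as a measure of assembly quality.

A plaque from a processed stock represents a particle that was assembled correctly and then survived preparation. The infectious total, titer × volume, therefore equals the original total multiplied by a recovery, R:

R = (final titer × final volume)/(starting titer × starting volume).

R does not cancel between these strains, because T4 lacking gp24 and Hoc loses more infectivity than wild type in this hollow-fiber procedure. If inactivated particles still register in qPCR, that loss will look like faulty assembly.

To obtain R, divide a little of each lysate into an untouched portion, a portion diluted at least 100-fold in the saline, a hollow-fiber portion and a portion for Sepharose 4B size exclusion after centrifugation and 0.22 µm filtration. Match time and temperature, and plate replicates of inputs and outputs that day. The first two portions reveal losses from waiting and from buffer. The column yields infectious mutant phage, though an advantage in recovery is unproven.

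Determine your ratio in clarified lysate if the qPCR tolerates it. Otherwise, use whichever preparation best preserves both strains.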